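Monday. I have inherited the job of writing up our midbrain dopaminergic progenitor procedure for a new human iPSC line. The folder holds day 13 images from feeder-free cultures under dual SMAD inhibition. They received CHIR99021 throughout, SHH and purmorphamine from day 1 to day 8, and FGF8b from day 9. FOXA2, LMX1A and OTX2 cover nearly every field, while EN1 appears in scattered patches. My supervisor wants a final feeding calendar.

Images like these can arise because FOXA2, LMX1A and OTX2 become widespread before midbrain identity is complete. Someone sees abundant FOXA2, trusts endogenous SHH to take over, and drops purmorphamine while EN1 could still benefit. Those three stains would never tell me that day 8 was too soon.

WNT and FGF8 settings remain suspects, but I should test the stop date before copying it. I will give sister wells 2 µM purmorphamine from day 1, ending either on day 8 or at harvest. SHH, CHIR and FGF8b will match. Both sets must be fixed on day 13, since EN1 can keep climbing with age.

My score will be EN1/LMX1A double-positive cells divided by all nuclei. I cannot substitute qPCR, because extra transcript might come from cells that were already positive. The longer schedule has only narrow support, so I want three separate differentiations. The consistent winner goes on the calendar, provided FOXA2 holds, the EN1 cells carry OTX2, and GBX2 and KROX20 stay low. Afterwards I can try harvesting on day 16.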